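Why would a validated test miss something real? I read that directly labelled antibodies find tumour cells rich in cytokeratin but miss most of those with little. The stain simply isn't bright enough, and checking it on a bright cell line never reveals this.

Yeast adds a twist. On rich medium, a moderate dose of the dye calcofluor inhibits strains with strongly restored chitin but can miss partial restoration. More dye can inhibit strains with no extra chitin. Both tests need a weak positive as their benchmark.

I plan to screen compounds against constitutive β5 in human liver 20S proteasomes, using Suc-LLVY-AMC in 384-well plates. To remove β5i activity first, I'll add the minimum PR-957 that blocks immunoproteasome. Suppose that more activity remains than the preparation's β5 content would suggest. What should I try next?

My dose also comes from an easy responder, so harder ones could escape. Immunoproteasome is my bright line, and escaping β5i would pass for standard proteasome, letting β5i inhibitors score as β5 hits. Piling on inhibitor would resemble adding too much dye, since β5 itself would succumb.

My weak positive has to be the β1–β2–β5i intermediate, which needs more PR-957 than the other β5i forms, though that isn't validated in tissue. I'll titrate it, standard proteasome and my preparation from 10 nM to 10 µM, and take a dose that fully blocks the intermediate but spares β5. If it explains the excess, immunodepleting β5i should also lower the activity resisting my original dose.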